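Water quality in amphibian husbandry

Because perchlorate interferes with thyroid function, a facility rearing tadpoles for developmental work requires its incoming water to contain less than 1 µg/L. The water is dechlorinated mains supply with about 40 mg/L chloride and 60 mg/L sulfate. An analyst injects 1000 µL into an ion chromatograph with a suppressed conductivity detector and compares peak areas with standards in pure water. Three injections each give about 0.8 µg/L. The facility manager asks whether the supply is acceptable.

Agreement between injections does not establish compliance. Common anions leave a tail that distorts perchlorate, so trace results can fall short by 30–50%, especially with bigger injections and lower concentrations. The effect is not seen equally in every laboratory and must be checked locally. Add 1 µg/L to similar perchlorate-free water, inject the same volume, and divide its area by that of a 1 µg/L pure-water standard. Divide the sample result by this recovery. Any recovery below 0.8 makes this supply a probable exceedance, to be confirmed by matrix-matched calibration or mass spectrometry.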